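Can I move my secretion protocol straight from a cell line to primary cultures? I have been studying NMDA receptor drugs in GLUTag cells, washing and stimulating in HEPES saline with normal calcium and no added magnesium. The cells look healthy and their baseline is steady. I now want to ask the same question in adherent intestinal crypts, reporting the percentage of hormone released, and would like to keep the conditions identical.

The detail that stands out is that your primary crypts would be washed and incubated without magnesium. Established crypts can come loose rapidly in such buffer while GLUTag cells remain healthy. Calcium probably cannot replace Mg²⁺ in the integrins that anchor them. Any crypts shed during stimulation then shrink the lysate, making the released percentage look higher.

Use 1.2 mM Mg²⁺ for every wash, and stimulate in it too until you have shown that less is safe. To find out, give spare cultures the complete handling and incubation with stimulation buffers containing 1.2, 0.6, 0.3 or 0.1 mM. Photograph identical fields at the start and finish. Accept the lowest concentration at which crypt retention, LDH leakage, basal secretion and forskolin/IBMX responses all match 1.2 mM. The detachment has been described by just one laboratory, without numbers, so your own images are the best guide.

For matched conditions, add a GLUTag arm at the chosen concentration. Residual channel block may hide a response, so interpret negatives cautiously. Always spin supernatants and recheck attachment.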